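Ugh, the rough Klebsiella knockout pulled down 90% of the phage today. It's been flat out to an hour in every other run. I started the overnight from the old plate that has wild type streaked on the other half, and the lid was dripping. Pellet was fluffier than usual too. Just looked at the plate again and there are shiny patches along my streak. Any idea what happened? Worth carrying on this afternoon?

You've very likely got wild type in your knockout culture. Condensation can carry cells across a plate, and the shiny patches and fluffy pellet both point to capsulated cells, which would soak up the phage. One run from that plate doesn't undermine all your flat ones.

I wouldn't carry on with this culture, since washing or diluting won't remove the wild type. Record the run as suspected contamination and photograph the plate. If you have a separate, clean knockout plate, a few dry colonies in warm LB could reach mid-log in two to three hours for a provisional repeat. Otherwise, spend the afternoon resetting.

Streak the knockout from the freezer stock onto its own well-dried plate, rather than rescuing it from the old one. On separate plates, streak the wild type and spread dilutions of today's culture, using 100 µl of the 10⁻⁵ to 10⁻⁷ tubes. Mucoid colonies from today's culture tomorrow would all but settle it. For an answer today, run PCR across the deletion on a shiny patch, the culture and both reference strains. A wild-type band in the patch or culture confirms the mix-up. If the patch gives only the mutant band, consider another contaminant or a suppressor, and if your knockout is an insertion, reversion is also possible.

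Tomorrow, start overnights from three separate dry colonies, then repeat the assay with wild-type and cell-free controls. I'd expect all three to be flat again. If the freezer streak is mixed too, purify a dry colony through two rounds, verify it by PCR and freeze a new stock.

Bin the old plate once you've sampled it, and check anything else you started from it. The pellet makes a handy early warning in future: spin a millilitre before adding any phage, and stop if the knockout doesn't pack tightly.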